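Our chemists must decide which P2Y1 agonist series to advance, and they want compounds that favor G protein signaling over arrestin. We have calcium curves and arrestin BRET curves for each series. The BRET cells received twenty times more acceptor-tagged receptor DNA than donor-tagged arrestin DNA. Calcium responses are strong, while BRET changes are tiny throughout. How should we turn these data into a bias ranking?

An immediate ranking could mistake a saturated assay for G protein bias. Ligand-minus-vehicle BRET is roughly proportional to f − f₀, the bound arrestin fractions with and without agonist. That difference cannot exceed 1 − f₀. Excess constitutively active P2Y1 raises f₀, squeezing every response toward zero.

Therefore, reduce f₀. At fixed arrestin and total DNA, titrate receptor down three orders of magnitude, testing vehicle, saturating agonist and the inverse agonist MRS2500. The MRS2500 decrease should wane as the agonist increase appears. Repeat the curves where that increase is reproducibly greatest, then calculate bias.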